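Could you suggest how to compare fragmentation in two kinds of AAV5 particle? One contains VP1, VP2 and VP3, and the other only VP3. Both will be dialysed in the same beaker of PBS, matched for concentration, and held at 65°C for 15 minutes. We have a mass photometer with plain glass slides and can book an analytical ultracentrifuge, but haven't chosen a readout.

The usual concern would be buffer differences between preparations, but your shared dialysis takes care of that. I'd think more about comparing particles with different surfaces on an instrument that detects them by adhesion. When the way an object touches a detector creates false signals, a difference in stickiness can pass for a difference in composition.

With rAAV8, capsids that keep coming off the glass bring a broad spread of counts below 2 MDa, probably from transient contacts. Buffer alone can't reproduce it. Heating largely silences it in ordinary capsids, probably because positively charged VP1/VP2 ends emerge and grip, while VP3-only capsids go on unbinding. I can't promise that AAV5 behaves this way, but if so, you'd wrongly call your VP3-only particles more fragile.

Use sedimentation velocity at 230 and 260 nm as the deciding measurement, looking for material slower than capsids in heated and unheated portions of each type. Run the same four samples on the photometer, retaining negative masses, and find what fraction of capsid events are departures. If the low-mass spreads on both sides of zero track that fraction, suspect the artifact. Digest any genome-sized peak with nuclease to see whether it's free DNA. Where nothing sediments behind the capsids, report the broad counts as background.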